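A cell biologist naturally assumes that a surface label which works on one protein will work on its close relative. Yet biotin tags human TMC1 well and mouse TMC1 poorly, even when both reach the surface. The mouse protein's attachment points are probably tucked away.

Electron microscopists meet something similar. Some antibody fragments leave closed HIV envelope assemblies bare but bind isolated subunits, probably because adjoining subunits are in the way. Both methods can miss what is present when its surroundings deny the probe access.

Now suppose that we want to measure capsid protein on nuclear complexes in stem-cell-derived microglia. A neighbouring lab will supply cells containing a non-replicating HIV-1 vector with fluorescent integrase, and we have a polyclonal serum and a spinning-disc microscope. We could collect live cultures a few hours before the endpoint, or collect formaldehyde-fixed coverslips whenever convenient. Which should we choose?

Again we are judging quantity by attachment, so anything occupying the surface will lower our estimate. The likely counterpart of those adjoining subunits is CPSF6, a host protein that coats nuclear capsids. If it masks them in microglia, we would infer uncoating that never happened.

And, as with TMC1, relatives are poor guides. Methanol or the competitor PF74 is enough in HeLa-derived cells, but SupT1 and primary CD4+ T cells take both.

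Choose live cultures, because PF74 goes on before fixation. Try 15 µM for one or two hours, with DMSO controls, each with and without ten minutes of ice-cold methanol after formaldehyde. Adopt the shortest effective exposure, and compare spot numbers, since reports of disappearance conflict. PF74 can itself alter capsid integrity, DNA exposure and position, so reserve undrugged cultures for those measurements.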